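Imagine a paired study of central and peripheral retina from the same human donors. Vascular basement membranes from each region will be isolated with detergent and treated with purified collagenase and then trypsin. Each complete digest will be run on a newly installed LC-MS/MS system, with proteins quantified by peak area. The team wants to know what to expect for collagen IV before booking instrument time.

Will collagenase make collagen IV a minor hit? No. Although a tryptic search misses most helix fragments, collagen IV remains a leading component in whole digests of these membranes.

How large might its signal be? Its summed chain areas divided by total matrix area can be roughly an eighth to a fifth. The new instrument may give a different share, and that share may understate content.

What should the team do? They should retain all of each digest, pilot the share and chain ratio, and, given a strong signal, compare identically prepared regions directly.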